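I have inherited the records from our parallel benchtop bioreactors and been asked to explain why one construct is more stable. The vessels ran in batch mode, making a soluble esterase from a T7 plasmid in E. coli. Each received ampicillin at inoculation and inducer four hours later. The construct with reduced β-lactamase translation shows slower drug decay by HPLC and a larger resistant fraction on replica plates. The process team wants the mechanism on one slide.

Four hours is a long wait for a single dose of ampicillin. Even the weaker marker may have cleared it before production started. I will read the time above the host's minimum inhibitory concentration directly from the HPLC series, because extrapolating a half-life can mislead in either direction.

Linking slower decay to better retention is tempting, but those cells also make less marker protein. I should not dismiss that saving just because the esterase looks costlier.

What I most need is vessels that never receive ampicillin. I will run each construct with and without drug, induced and uninduced, sampling from induction through to the next morning. Retention will be the fraction of colonies from plain agar that regrow on a dose that kills the host and spares both kinds of carrier.

Then I will compare the new construct's advantage in the two media. A smaller advantage without drug implicates selection. An unchanged one means the slide should say "independent of selection, probably lower burden." Until then, burden is my leading hypothesis and the HPLC result stands separately.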